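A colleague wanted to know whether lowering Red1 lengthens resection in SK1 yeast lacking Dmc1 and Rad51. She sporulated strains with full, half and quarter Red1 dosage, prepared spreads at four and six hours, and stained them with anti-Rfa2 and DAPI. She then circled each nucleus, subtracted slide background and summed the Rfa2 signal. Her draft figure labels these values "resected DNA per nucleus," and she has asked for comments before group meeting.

That label is unsafe. Her circles will include any large RPA clumps lying in DAPI-poor regions. Such clumps are frequent even in rad50S cells, which make breaks but cannot resect them, and they become more common with less Red1. Her totals should therefore exaggerate resection in the very strains she cares about. Subtracting slide background leaves the clumps in.

I recommend these revisions.

1. Stain a rad50S counterpart of each dosage alongside the experimental strains. A break-free control could miss aggregates that need breaks to form.
2. Add Zip1 staining and analyze positive nuclei. Check spindle separation and sample before prophase exit, since quarter-dosage cells fail to arrest.
3. Keep the outer circle, but add a chromatin mask with no dilation or hole filling.
4. Define clumps by large area and weak DAPI, setting cutoffs on rad50S images and applying them blind. A brightness rule could discard real, long tracks.
5. Score at least 100 nuclei per strain and report the fraction containing clumps.
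6. Measure foci and tracks on chromatin outside clumps: corrected signal = summed intensity − (retained area × background per pixel). Retain nuclei with clumps, or each strain will be filtered differently.
7. Divide clump intensity by whole-spread intensity, both background-subtracted. This contamination has no established value.

Corrected rad50S signal should lie near baseline, and strain differences should withstand reasonable cutoff changes. If either check fails, she should infer nothing about resection from the images.

Even if both pass, masking is an unvalidated precaution, so tract length needs a hotspot Southern blot. Resection smears the break fragment downward, while longer tracts destroy restriction sites and give bands above the parental fragment. She should divide those bands by total lane signal, subtract the time-zero fraction, and measure break levels separately. Low Red1 really does extend resection, so a blot agreeing in direction would not vindicate her original totals.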